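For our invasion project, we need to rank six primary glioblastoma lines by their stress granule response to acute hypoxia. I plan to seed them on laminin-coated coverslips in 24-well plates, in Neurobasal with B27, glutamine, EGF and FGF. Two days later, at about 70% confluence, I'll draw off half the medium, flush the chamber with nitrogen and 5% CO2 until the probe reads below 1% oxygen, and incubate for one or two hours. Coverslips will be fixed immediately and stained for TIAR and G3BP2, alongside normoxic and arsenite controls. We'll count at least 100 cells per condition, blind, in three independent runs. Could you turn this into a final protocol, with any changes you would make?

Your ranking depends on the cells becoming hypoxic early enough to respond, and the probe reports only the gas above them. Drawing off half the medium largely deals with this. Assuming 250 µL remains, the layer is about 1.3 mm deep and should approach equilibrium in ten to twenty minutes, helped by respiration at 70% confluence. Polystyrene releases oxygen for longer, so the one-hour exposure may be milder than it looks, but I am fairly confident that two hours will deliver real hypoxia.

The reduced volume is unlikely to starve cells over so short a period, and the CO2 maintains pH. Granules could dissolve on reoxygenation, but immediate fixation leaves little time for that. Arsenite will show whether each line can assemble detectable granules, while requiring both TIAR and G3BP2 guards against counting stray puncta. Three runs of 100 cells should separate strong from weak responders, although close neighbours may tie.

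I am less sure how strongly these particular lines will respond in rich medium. Could any control distinguish a weak line from a medium that blocks the response? None could, because every well shares the medium and arsenite is a different stress. That calls for a second medium, but does not identify what to leave out. The ingredient had to be identified by experiment: sodium pyruvate, which Neurobasal contains, tends to suppress acute hypoxic granules. Evidence across lines is thin, so check yours.

Grow the cells as planned, then pilot each line in growth medium, in serum-free, pyruvate-free, high-glucose DMEM with glutamine, and in that DMEM plus 1 mM pyruvate. Rinse and switch an hour before gassing, with normoxic partners for each medium. Remove half the volume, flush below 1% oxygen, and fix immediately after one or two hours.

Take the shortest exposure giving clear granules without pyruvate while normoxic cells stay negative. Use that condition for your three blind runs, ranking lines by TIAR and G3BP2 double-positive cells above baseline, and name the medium with the ranking.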